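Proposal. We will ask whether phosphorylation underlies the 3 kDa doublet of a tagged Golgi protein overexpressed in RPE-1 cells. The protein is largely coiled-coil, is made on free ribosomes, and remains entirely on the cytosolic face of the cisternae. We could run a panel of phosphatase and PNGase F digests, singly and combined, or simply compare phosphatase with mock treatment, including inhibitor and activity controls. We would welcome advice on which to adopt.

Review. Reading phosphorylation from band positions can mislead when a protein also bears larger modifications, which may hide the shift or the site. Among Golgi proteins with N-glycans, a doublet can resist each of these enzymes and yield only to the pair, so the full panel is needed before rejecting phosphorylation.

That requires N-glycans to be present, and they are added within the lumen of the endoplasmic reticulum. No part of this protein enters that compartment. Despite its Golgi address, it offers PNGase F nothing to remove.

Adopt the simpler design. Split one lysate containing protease inhibitors, incubate with and without phosphatase alongside the proposed controls, and compare neighbouring lanes. A merged band that keeps the combined signal, and fails to form with phosphatase inhibitors, would support phosphorylation.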